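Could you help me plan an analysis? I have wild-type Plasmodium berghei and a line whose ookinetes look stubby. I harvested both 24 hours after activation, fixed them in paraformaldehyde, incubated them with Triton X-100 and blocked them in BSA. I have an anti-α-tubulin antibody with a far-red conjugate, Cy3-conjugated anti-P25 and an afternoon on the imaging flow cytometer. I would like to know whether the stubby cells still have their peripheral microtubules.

You can go ahead with ordinary immunofluorescence. Ookinetes cause trouble when they are stained intact and unfixed with Tubulin Tracker Deep Red. At 24 hours they appear to exclude that dye, and need a brief lysophosphatidylcholine treatment before even some will label. Yours have been fixed and opened with Triton, so that extra treatment has no purpose here.

1. Set aside cells for unstained, single-color and isotype controls. These let you judge background and set compensation.
2. Incubate similar numbers of cells from each line with both antibodies in blocking buffer, at your validated dilutions. Matching the handling matters most, because unequal staining can look like a phenotype.
3. Wash, resuspend in calcium- and magnesium-free Dulbecco's PBS, and pass through 40 µm mesh.
4. Acquire both lines with identical settings, avoiding saturated pixels.
5. Select focused, single, P25-positive cells, and divide them by circularity and aspect ratio. Leave tubulin out of the gating, or you could discard the defective cells you are looking for.
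6. Inspect the images near the gate boundaries, since stubby ookinetes may fall close to the round population. Round cells can be unfertilized females or arrested zygotes.
7. Score tubulin as peripheral, disorganized or undetectable, and report the proportions for each line and shape class.

Look at the wild type first. Labs have had mixed results with the live-cell dye, so its failure may not be universal, and your own staining also deserves a direct check. Clear peripheral signal above the isotype control shows that this preparation works. If the stubby cells share that pattern, they retain peripheral microtubules. If they consistently lack it, you have evidence of a defect. The cytometer cannot resolve individual microtubules, so use electron microscopy if you need their number or spacing.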